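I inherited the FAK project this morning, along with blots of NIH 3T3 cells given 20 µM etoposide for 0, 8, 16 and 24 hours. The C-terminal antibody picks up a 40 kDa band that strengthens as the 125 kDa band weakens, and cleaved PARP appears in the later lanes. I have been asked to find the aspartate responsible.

Before choosing residues, I need to know whether this band requires FAK at all. Etoposide can induce FRNK, FAK's separately transcribed C-terminal portion, while FAK declines independently. My blots would look the same, and cleaved PARP only tells me that caspases are active. I'll treat cells with an upstream FAK disruption, after checking that it spares FRNK's transcription unit. If the band still appears, it cannot be a FAK fragment, and it would have shown up with every mutant I made. If it needs the parent, I'll pursue mapping.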